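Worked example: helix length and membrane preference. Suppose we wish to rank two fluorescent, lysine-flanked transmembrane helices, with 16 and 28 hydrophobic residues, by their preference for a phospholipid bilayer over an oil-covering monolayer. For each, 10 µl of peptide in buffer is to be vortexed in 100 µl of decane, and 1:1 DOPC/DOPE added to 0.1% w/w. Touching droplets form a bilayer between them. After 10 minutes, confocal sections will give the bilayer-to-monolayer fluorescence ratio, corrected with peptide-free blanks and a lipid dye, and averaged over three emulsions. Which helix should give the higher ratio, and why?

At 0.15 nm per residue, the hydrophobic segments are about 2.4 and 4.2 nm long. An oil-free DOPC/DOPE bilayer has a hydrophobic core of roughly 2.7 to 3 nm, which would suit the shorter helix and force the longer one to tilt.

But is this bilayer oil-free? Decane is a short alkane that stays between the leaflets in large amounts, typically swelling the core to roughly 4 to 5 nm. That increase is comparable to the whole length difference between the peptides, so it changes which one fits. Blanks and a lipid dye correct the optical measurement but leave this thickness untouched.

The 28-residue helix can span the swollen core with its lysines in water on both sides. The 16-residue helix falls about 2 nm short. It must either pinch the leaflets together or remain at one interface, which it can do equally well in the monolayer.

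We should therefore expect the 28-residue helix to give the higher ratio, because it better matches the decane-swollen bilayer. This ranking could reverse in an oil-free membrane.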